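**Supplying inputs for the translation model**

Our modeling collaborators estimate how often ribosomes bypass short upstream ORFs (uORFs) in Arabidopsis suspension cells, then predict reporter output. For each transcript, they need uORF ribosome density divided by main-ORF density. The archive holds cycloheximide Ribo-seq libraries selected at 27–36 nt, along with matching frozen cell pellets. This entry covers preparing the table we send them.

A table exported straight from the archive would probably understate uORF occupancy, which the model could misread as extra bypass. Those libraries lack the 21–25 nt footprints assigned to vacant A-sites, and these can be enriched in the opening codons that make up a short uORF.

1. Return to the pellets and purify 20–38 nt footprints, since reanalysis cannot restore discarded RNA.
2. Map read ends at stop codons to set class boundaries, because sizes depend on digestion. Expect matching 5′ ends and a 3′ difference of about 8–12 nt.
3. Require triplet periodicity in short reads, so that debris is not counted as ribosomes.
4. Export per-codon ratios for short, long and pooled reads. The gap between the last two measures our bias. Never borrow a multiplier, because the short share varies between labs.
5. Request fits with both pooled and long-only inputs to see whether predictions change. The effect may be slight, as support comes chiefly from one lab and other results are mixed.
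6. State that disomes are excluded, because ribosomes queued at uORF stops may remain uncounted.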